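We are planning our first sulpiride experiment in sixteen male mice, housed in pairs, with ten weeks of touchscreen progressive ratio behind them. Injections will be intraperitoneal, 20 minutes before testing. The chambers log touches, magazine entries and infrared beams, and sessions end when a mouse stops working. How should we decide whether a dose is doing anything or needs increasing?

You will be looking for a marginal effect in animals whose task has become routine. Routine, cued behaviour can be a late indicator of dopamine blockade, probably because repetition gives it a resilience that spontaneous movement lacks.

Here that applies to both breakpoint and reward collection. Sulpiride enters the brain poorly, and at 20 minutes both may look normal in mice that are already moving less. Relying on them would lead you to increase a dose that is already active.

Make beam activity a separate endpoint, since it can fall while task performance holds. Divide front and rear counts separately by session duration, and compare them with vehicle sessions run for this experiment. If the rates drop with breakpoint unchanged, count the drug as active and pilot a longer wait before giving more. A reasonable starting point is 50 mg/kg with a 40-minute delay.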